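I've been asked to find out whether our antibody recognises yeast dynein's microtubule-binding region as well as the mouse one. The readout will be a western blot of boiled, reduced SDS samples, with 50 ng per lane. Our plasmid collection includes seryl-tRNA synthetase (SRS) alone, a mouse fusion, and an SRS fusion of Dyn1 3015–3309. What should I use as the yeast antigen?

This is a switchable domain held on a scaffold by paired helices, so the junction can decide its conformation. Indeed, 3015–3309 behaves as the weak register, binding microtubules about ninefold less tightly than 3097–3220 grafted onto SRS's coiled coil. In a search for partners of the strong state, that could hide one.

But register can only affect an answer that depends on the folded protein. Boiling in SDS takes the stalk apart, and the antibody will meet the same linear epitopes whichever alignment it had. I'll express the existing 3015–3309 fusion as it is, and blot it beside the mouse fusion and SRS alone.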